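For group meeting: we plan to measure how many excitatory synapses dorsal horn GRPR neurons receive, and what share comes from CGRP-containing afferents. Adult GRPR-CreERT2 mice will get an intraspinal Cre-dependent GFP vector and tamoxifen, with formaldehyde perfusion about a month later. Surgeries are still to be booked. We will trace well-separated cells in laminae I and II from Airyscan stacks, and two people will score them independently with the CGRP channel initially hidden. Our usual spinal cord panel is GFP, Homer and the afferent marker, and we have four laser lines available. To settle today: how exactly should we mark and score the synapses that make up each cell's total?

The natural approach is to count Homer puncta on each GFP cell and then ask which face a CGRP bouton. Sparse cells, Airyscan and hidden afferent labelling should limit misassignment and scorer bias. A month should also let the acute effects of injection subside. But two scorers can agree perfectly and still miss synapses that the marker barely labels.

Homer is a regulated scaffold. Neurons adjust its clustering with activity, and postsynaptic composition varies with the input, so I would not assume that every excitatory synapse contains a detectable amount. Random omissions would lower your total, while omissions related to afferent type would also distort the CGRP share. I do not know the size of that bias in GRPR cells, but it affects both of your measurements.

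Could the spare channel hold VGLUT2? That would miss other boutons, and peptidergic terminals can stain weakly for it. Counting bare CGRP contacts would include axons merely passing by. A second postsynaptic marker is more useful, and PSD-95 is the obvious choice. Its drawback is that the fixed, densely packed scaffold restricts antibody access, while pepsin retrieval can damage other labels. A directly labelled nanobody should ease that problem, and you have time to check its penetration in spare perfused cord before surgery.

I would stain for GFP, Homer, PSD-95 and CGRP. With CGRP hidden, count every punctum positive for either scaffold that lies within the GFP outline at the surface of a spine, shaft or soma across consecutive optical sections. Count overlapping puncta once, recording whether each has Homer, PSD-95 or both. Then reveal CGRP and score directly apposed boutons. Use the combined count as each cell's total and as the denominator for its CGRP share, reporting the Homer-based figures alongside.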